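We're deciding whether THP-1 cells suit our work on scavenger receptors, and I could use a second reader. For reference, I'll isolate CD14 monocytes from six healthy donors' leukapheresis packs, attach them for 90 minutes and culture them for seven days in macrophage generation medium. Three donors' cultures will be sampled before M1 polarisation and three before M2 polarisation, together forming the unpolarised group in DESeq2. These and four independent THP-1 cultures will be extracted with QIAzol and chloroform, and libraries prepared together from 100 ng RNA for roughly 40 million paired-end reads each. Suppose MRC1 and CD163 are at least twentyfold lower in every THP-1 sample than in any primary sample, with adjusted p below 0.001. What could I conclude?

The reference combines two sets of macrophages, which could differ by donor or culture batch. Both are sampled before polarisation, however, so their intended fates cannot affect them. A batch difference would increase dispersion and shift the pooled mean, but it could not explain every THP-1 sample lying twentyfold below even the lowest primary sample.

Shared extraction and library preparation should cancel most technical bias. Equal RNA input does not mean equal cell numbers, so the result describes relative transcript abundance, but normalisation errors are very unlikely to approach twentyfold.

Culture history does not cancel. The primary cells have spent a week adhering in differentiation medium, which induces MRC1 and, particularly with M-CSF, CD163. No differentiation is described for the THP-1 cells. This could account for much of the gap, so it limits any claim about its cause, while leaving the measured difference intact.

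The supported conclusion is that THP-1 cells, as cultured, express far less MRC1 and CD163 mRNA than unpolarised monocyte-derived macrophages and are a poor substitute for work relying on those two receptors. Protein is very likely low too, which flow cytometry can confirm. The result does not extend to other scavenger receptors, so MSR1, CD36, MARCO and SCARB1 should be examined individually. If the intended model is PMA-differentiated or otherwise stimulated THP-1, and these cultures were untreated, that preparation needs its own receptor and uptake measurements before being accepted or rejected.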